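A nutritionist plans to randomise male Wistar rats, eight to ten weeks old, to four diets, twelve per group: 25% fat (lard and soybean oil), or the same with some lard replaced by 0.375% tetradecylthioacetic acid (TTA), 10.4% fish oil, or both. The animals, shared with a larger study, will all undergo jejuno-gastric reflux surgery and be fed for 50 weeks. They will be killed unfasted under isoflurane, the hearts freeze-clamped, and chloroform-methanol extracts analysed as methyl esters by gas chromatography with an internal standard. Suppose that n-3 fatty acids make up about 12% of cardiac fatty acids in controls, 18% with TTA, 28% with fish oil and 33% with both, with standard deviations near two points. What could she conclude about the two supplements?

The feature I would examine first is the reflux surgery, since rerouting intestinal contents could alter fat absorption, food intake and growth. However, every group has the same operation and the diets are randomised, so a general surgical effect cannot create the differences between them. To mislead her, it would have to act very differently across diets, enough to shift cardiac n-3 content by 6 to 16 points. That is unlikely in rats maintained for 50 weeks, and the large fish oil response itself shows that dietary fat is being absorbed. Killing them unfasted matters little either, because cardiac fatty acids reside mostly in membrane phospholipids, which reflect weeks of feeding.

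A second question is whether the n-3 share could rise merely because other fat disappears, as TTA promotes fatty acid oxidation and could reduce triglyceride stores. Going from 12% to 18% by that route alone would require losing a third of all cardiac fatty acids without losing any n-3. That is a lot for a tissue dominated by phospholipid, and her internal standard lets her check directly by expressing results per gram of heart.

She can conclude that both supplements raise the n-3 share of cardiac fatty acids in these operated male rats on a high-fat diet: TTA by about 5 to 6 points and fish oil by about 15 to 16. With a standard error near 0.8 points for a difference between groups, both effects are clear. They are also approximately additive, since the observed 33% is close to the predicted 34%, and the interaction has a standard error of about 1.2. Because TTA is not itself an n-3 fatty acid, its effect points to altered fatty acid handling, although these data do not identify the mechanism or show a benefit to cardiac function.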